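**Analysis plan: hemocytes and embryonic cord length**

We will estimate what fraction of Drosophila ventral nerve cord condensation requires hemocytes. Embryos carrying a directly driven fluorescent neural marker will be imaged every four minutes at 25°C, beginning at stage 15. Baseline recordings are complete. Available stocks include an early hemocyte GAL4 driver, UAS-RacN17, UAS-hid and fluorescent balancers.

**Primary comparison.** We will kill hemocytes with hid and use balancer-marked siblings as controls. RacN17 will not contribute to the estimate. It leaves cells secreting collagen IV in the head and adds gut herniation and cord deformation, inflating apparent dependence.

**Validation.** Killing cannot be assumed. Parallel collections will be stained at stages 13–14 and 16, with survivors counted everywhere, including the head. We will check that collagen IV is low on the cord without anterior buildup. If cells persist, we will increase expression or label the result partial depletion, a probable underestimate.

**Measurements.** Tail position and cord length will be compared at matched ages during the rapid phase, roughly hours 0–3, and the slow phase, roughly hours 3–12. Herniation, kinking and severing will be scored throughout, with frequencies reported and affected embryos analyzed separately.

**Estimate.** With S defined as length lost divided by starting length, dependence will be 1 − S(hid)/S(siblings). It will represent all hemocyte activities, including corpse clearance.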